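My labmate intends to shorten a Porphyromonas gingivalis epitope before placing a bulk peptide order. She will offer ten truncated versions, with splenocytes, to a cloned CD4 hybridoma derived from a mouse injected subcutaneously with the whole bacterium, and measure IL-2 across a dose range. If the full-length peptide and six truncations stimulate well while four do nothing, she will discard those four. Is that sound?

Discarding recall negatives is routine, and its flaw is that bulk T cells from mice primed subcutaneously with P. gingivalis can miss a real epitope, as one observation lacking a priming control indicates. Her responders, however, are a clone. Every cell carries the same receptor, and the full-length peptide shows that it works. Neither weak priming nor a response split among epitopes can affect these wells. Her reading is sound, so she should drop the four and order the shortest version that retains full activity.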